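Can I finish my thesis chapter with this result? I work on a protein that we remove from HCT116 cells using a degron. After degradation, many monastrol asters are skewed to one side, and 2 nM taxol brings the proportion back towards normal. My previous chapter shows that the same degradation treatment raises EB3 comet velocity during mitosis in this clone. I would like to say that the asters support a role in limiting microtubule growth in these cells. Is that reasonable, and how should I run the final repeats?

Best answer: Yes, it is reasonable. I would object if you were deducing faster growth from the skew and its rescue alone. Cells lacking a protein that helps build microtubules can look the same, so an uncharacterised protein needs independent evidence of direction. Your previous chapter supplies that evidence, with velocities from the right clone, treatment and cell-cycle stage.

For the repeats, prepare four groups: intact and degraded, each with either vehicle or 2 nM taxol. Use the degradation schedule from your movies and confirm loss of the protein as you normally would. Give every group 70 µM monastrol for three hours, with the taxol or vehicle present throughout.

Next, fix the cells and stain for tubulin, a centrosome marker and DNA. Collect z-stacks with matching settings, hide the sample names, and classify the monoasters using criteria chosen beforehand. Work out the percentage that are skewed in each group, and show each biological repeat as its own point. You are looking for a rise after degradation that shrinks when taxol is present.

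Experience with this readout differs from lab to lab, and shape may not follow speed in every system. Check yours by laying the final percentages alongside the velocities you already have and seeing that degradation moves both upwards.

If the repeats hold, you can write: "The protein limits mitotic plus-end growth in these cells, as shown by EB3 tracking and supported by taxol-sensitive monoaster asymmetry." Experiments with purified tubulin would matter if you wanted to claim direct inhibition of polymerisation, but your present conclusion stands without them.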